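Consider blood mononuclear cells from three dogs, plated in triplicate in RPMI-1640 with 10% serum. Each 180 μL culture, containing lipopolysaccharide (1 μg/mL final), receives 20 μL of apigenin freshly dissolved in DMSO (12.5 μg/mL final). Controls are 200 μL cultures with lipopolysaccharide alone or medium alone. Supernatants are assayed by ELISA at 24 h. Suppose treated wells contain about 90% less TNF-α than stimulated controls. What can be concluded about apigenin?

The treated wells differ from the stimulated controls in two ways, since they received both apigenin and DMSO. Whether the solvent matters depends on how much is present. At around 0.1% it would usually have little effect, but 20 μL in a final 200 μL is 10% by volume, or about 1.4 M.

That is the concentration used for freezing cells, and they tolerate it poorly for a day at 37°C. DMSO suppresses lipopolysaccharide-induced cytokine release at considerably lower levels, and at 10% it is likely to kill many of the cells. It could therefore account for the entire 90% fall. Agreement among triplicates and dogs would not help, because every treated well shares the same exposure.

The experiment needs repeating with a 12.5 mg/mL stock diluted through medium to give 0.1% final DMSO, the same DMSO concentration in the controls, and a viability measurement.

As it stands, nothing can be concluded about apigenin itself, because the solvent alone could have produced this result.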